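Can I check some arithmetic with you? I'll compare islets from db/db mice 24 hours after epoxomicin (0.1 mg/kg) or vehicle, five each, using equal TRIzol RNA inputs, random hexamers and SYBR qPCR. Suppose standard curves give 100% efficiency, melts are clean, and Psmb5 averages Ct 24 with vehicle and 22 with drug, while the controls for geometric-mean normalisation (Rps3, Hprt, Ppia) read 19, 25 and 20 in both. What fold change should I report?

At 100% efficiency the product doubles every cycle, so each cycle earlier means twice as much starting template. Taking the geometric mean of the reference quantities is equivalent to averaging their Cts, which gives (19 + 25 + 20)/3 = 21.33. Could proteasome inhibition have shifted the references themselves? All three are unchanged at equal RNA input, so they look sound. That makes ΔCt 24 − 21.33 = 2.67 for vehicle and 22 − 21.33 = 0.67 for drug. ΔΔCt is −2, and 2² is 4. Report a fourfold increase in Psmb5 mRNA with epoxomicin, with a confidence interval calculated from the individual mice's ΔCt values.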